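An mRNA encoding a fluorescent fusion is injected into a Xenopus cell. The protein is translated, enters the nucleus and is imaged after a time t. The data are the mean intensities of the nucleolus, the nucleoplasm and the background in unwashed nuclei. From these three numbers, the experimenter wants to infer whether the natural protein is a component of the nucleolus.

For a stable core subunit, test the full-length fusion in embryos as well as oocytes, and for dyskerin begin with embryos. A simple model shows why.

Define R = (nucleolus − background)/(nucleoplasm − background). Let free fusion have concentration c in the nucleoplasm and pc in the nucleolus. If binding sites have concentration S and the fusion occupies a fraction f, then R = p + fS/c.

In a full-grown oocyte, suppose that untagged protein already fills the sites and leaves at rate k. Then f cannot exceed 1 − exp(−kt). When kt is tiny, R stays near p, about one or less, however abundant the natural resident is. More mRNA raises c without freeing sites. Embryos build new sites while the fusion is present, which removes this ceiling.

This would explain why Gar1 and Nhp2 accumulate in oocytes, Dkc1 and Nop10 do not detectably, and Dkc1 does in embryos. The rates are unmeasured, so check each protein: inject 100–500 pg into one- or two-cell embryos, image after gastrulation beside a fibrillarin control, and require R clearly above one before testing deletions.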